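**Before relying on a tester line**

An established stock brings its whole genome to an experiment, and the effects of that genome are easily blamed on the one gene named on the label.

A mutant worm stock, for instance, can hide a second mutation in a copper importer. It grows almost normally on its usual food bacteria, but develops very slowly on those used for gene silencing. The labelled mutation gets the blame, and healthy routine cultures give no warning.

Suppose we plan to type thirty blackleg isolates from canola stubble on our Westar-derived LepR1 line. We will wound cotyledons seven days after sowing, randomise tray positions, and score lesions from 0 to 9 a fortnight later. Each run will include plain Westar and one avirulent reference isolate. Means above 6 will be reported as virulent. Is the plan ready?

Not yet. LepR1 is the gene on the label, and the Westar-derived background comes with it. The reference isolate, like the worms' usual food, is just one condition under which all may look well. Unlike the worm defect, this weakness has no known mechanism, so there is nothing to genotype.

Some avirulent isolates score about 7–8 on this background but 3–4 with LepR1 in Topas, while others stay low on both. We could therefore announce a false resistance breakdown with a passing control.

1. Obtain verified, homozygous Topas-LepR1 seed.
2. Calibrate it with several avirulent isolates, expecting 2–5, and a virulent one, expecting above 8.
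3. Include plain Topas for every isolate, repeating unless it exceeds about 8 by day 14.
4. Score about 32 lesions on eight seedlings at days 10 and 14.
5. Call virulence only when disease on Topas-LepR1 approaches the parent's. Leave high Westar-derived scores undetermined until retested.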